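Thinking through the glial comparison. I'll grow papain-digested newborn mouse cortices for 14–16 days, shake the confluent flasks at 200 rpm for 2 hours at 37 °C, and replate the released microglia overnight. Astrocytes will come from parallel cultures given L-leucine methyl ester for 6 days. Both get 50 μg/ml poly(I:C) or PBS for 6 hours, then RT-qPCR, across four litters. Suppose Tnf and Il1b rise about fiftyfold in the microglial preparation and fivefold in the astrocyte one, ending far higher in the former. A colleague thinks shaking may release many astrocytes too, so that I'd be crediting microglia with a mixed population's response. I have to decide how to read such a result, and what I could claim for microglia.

I can read this as a strong microglial response. Under these culture conditions, microglia induce Tnf and Il1b much more strongly than the astrocyte-enriched cultures after 6 hours of poly(I:C), and reach much higher transcript levels.

Could shaken-off astrocytes account for it? In a confluent mixed culture, astrocytes form a firmly attached sheet with microglia sitting loosely on top. Two hours at 200 rpm mainly releases those loose cells, typically giving a preparation that is roughly 90–95% microglia or better. Some astrocytes may come along, but a large share would require the sheet to tear or lift.

The direction of the result matters even more. The astrocyte preparation shows what astrocytes contribute, and it has both a smaller induction and a far lower final level. Adding such cells to microglia would contribute reference-gene RNA with little Tnf or Il1b, lowering the normalized signal. To explain my result, a small minority of astrocytes would have to express vastly more of these transcripts than a whole culture of them does. Microglia can enhance astrocyte responses, but that is an implausible source of a gap this large in two characteristic myeloid transcripts. Carryover would, if anything, make me underestimate the microglial response, so it doesn't change the reading or call for a different isolation.

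For the analysis, I'll treat each litter as one replicate, giving n = 4, and compare the poly(I:C)-minus-PBS change in ΔCt between preparations, paired by litter. I'll plot reference-normalized expression alongside fold change so that both the induction and the final levels are visible.

The claim will be: "Primary neonatal mouse microglia increased Tnf and Il1b mRNA about fiftyfold after 6 hours of poly(I:C), compared with about fivefold in astrocyte-enriched cultures, and were the much stronger responders for these two genes."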